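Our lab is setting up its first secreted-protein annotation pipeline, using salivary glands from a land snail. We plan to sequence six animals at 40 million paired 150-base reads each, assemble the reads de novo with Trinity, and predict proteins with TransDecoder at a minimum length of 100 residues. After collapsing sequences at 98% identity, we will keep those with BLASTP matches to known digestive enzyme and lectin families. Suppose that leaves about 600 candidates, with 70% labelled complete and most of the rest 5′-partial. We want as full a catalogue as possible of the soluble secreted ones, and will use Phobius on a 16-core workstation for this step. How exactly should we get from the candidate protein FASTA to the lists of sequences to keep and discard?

Can I simply run Phobius and keep proteins with a signal peptide and no transmembrane helix? That works when the sequence begins at the true start, but 600 × 0.30 = 180 candidates are partial, mostly at the end that matters.

What does a 5′-partial sequence actually contain? It may have lost its signal peptide, making a negative call uninformative. But it may also be too long. Without an upstream in-frame stop, TransDecoder can translate from the transcript's edge, through untranslated sequence and past the real start. The signal peptide then lies internally, where Phobius could miss it or call it a membrane helix.

Should I trim them all to the first methionine? Not irreversibly, because in a true fragment that methionine is internal. I would test trimmed versions alongside the originals.

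Can I trust the label "complete"? Mostly, although the chosen start can be wrong, which the existing BLASTP alignments should help reveal. Computing is no constraint at this scale.

So what would I run? I would strip terminal asterisks and submit every original to Phobius in short-output mode. For each 5′-partial or doubtful start, I would add versions beginning at each methionine upstream of the conserved domain, tracked under the parent identifier.

What do I keep? I keep a candidate once if any version has a signal peptide, no helix in the mature protein and a start compatible with its homologues. I discard those with a credible intact start and no signal peptide, or a convincing helix within the mature region. Everything else, including signal-negative fragments and proteins missing their C-terminus, stays on a retained but unresolved list. As one precaution, I would flag likely ER-retention motifs and GPI anchors among the keepers, since Phobius assesses neither.

How sure am I? I am fairly confident this will recover secreted proteins that a single pass would lose, though I cannot predict how many.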